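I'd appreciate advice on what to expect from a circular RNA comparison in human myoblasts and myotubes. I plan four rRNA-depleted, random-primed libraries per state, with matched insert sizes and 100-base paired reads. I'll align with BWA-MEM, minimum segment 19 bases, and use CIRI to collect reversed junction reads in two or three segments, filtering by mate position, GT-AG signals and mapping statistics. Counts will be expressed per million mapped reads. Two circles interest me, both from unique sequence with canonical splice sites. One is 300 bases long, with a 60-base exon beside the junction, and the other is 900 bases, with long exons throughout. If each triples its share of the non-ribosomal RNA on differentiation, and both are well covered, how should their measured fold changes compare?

Each circle's junction count is roughly its share of the library multiplied by its own detection efficiency. A bias therefore changes the fold change only if that efficiency differs between myoblasts and myotubes.

Alignment could treat your circles differently. A 100-base read can cross the back-splice, span the whole 60-base exon and enter another exon, giving three segments, whereas the larger circle will usually give two. Your analysis accepts both patterns, although some reads with end segments under 19 bases will be lost. With the same read length and settings, that loss is the same fraction in both states. Even losing half the reads would turn 100 versus 300 into 50 versus 150.

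Library preparation also acts unevenly. Fragmentation must open the circles, bead cleanup discards short pieces, and random-primed reverse transcription can travel around an unopened small circle more than once. These steps could change the junction yield per molecule appreciably between a 300-base and a 900-base circle. With one protocol and matched insert sizes, however, they too should cancel within each circle's comparison.

Finally, rRNA depletion affects the denominator if leftover ribosomal reads count as mapped. Residual rRNA of 5% in one state and 10% in the other would shift a threefold change by only about 5%, and would shift both circles equally. Excluding those reads removes the effect. The rise in muscle transcripts needs no correction, because you have defined the change as a share of non-ribosomal RNA.

You should expect both circles to show about a threefold increase, or a log2 change near 1.6, agreeing within sampling and biological variation. Their counts per million may differ even at equal molar abundance, and whichever has fewer junction reads will give the noisier estimate, but neither the small size nor the short exon should systematically alter the fold change.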